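Repairing a viral mutant is meant to supply a control that differs at just one gene. Yet plaque picking and passage can leave the pair with many other differences, which checking the target never reveals. My note from this reading is that a comparison tests everything separating two stocks, whatever their labels say.

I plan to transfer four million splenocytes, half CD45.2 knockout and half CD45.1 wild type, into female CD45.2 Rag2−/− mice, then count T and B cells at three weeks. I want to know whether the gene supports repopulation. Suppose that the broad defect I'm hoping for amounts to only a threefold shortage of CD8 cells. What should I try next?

I too have a pair described by one difference and drawn from separate pedigrees. Lines kept apart acquire their own traits, which repeat as faithfully as any gene effect. My CD45.1 donor corresponds to the repaired virus, and any advantage it carries would read as a knockout defect.

There is a specific reason for suspicion. In CD45.2 Rag1−/− hosts, CD45.1 CD8 cells can win by two- to tenfold with both donors wild type, leaving CD4 and B cells balanced. I can't assume that Rag2−/− hosts behave identically. And since the cause is unresolved, sequencing, the virologist's remedy, wouldn't settle it.

Next, then, I'll repeat the transfer alongside a group receiving wild-type CD45.2 littermate cells and the same competitor, with hosts, sex, dose and timing matched. I'll express each CD45.2/CD45.1 ratio as a log2 change from input and compare the groups. If littermates also fall threefold, I have no evidence against the gene being dispensable. A real CD8 requirement should put the knockout below them.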